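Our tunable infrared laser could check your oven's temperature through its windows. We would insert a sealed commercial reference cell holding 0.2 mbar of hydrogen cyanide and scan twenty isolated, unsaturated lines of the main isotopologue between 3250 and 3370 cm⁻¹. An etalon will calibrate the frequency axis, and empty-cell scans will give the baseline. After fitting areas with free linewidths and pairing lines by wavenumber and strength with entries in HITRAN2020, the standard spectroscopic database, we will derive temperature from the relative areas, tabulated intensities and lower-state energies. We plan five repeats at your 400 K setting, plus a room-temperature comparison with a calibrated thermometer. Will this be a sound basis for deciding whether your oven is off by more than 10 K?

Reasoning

The first question is how much a 10 K error would change the spectrum. Hydrogen cyanide has a rotational constant near 1.48 cm⁻¹, and your window reaches about twenty lines either side of the band center, so the available lower-state energies span roughly 600 cm⁻¹. At 400 K, a 10 K shift changes the ratio of the highest-energy to the lowest-energy lines by 1.44 times 600 times 10, divided by 400 squared, or about 5 percent. Twenty well-spread areas, each good to 1 percent, then give temperature to between 1 and 2 K.

Database errors would not average away over repeats, but any common scale error cancels in relative areas. Only a trend with lower-state energy matters, and a 1 percent trend across the range costs about 2 K. A trend big enough to fake 10 K would appear as a discrepancy of roughly 5 K in your room-temperature comparison. Mismatching lines is also unlikely, because the main lines lie about 3 cm⁻¹ apart, while neighboring hot-band and isotopic lines are around ten or more times weaker.

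Heating raises the sealed cell's pressure to about 0.27 mbar, giving collisional widths of at most several ten-thousandths of a wavenumber against a Doppler width near 0.009 cm⁻¹. Free linewidths accommodate that, and with unsaturated lines, an etalon and measured baselines, the areas should be reliable. Collisions still occur millions of times per second, keeping the rotational populations at the gas temperature.

Gas could also desorb from the walls on heating, but a changed density multiplies every line equally. It would have to drift by several percent within a scan, in step with lower-state energy, to matter. That energy falls and then rises as you cross the band, so steady drift largely cancels.

Yes, this is a sound basis for the decision. I would expect an uncertainty of around 2 to 3 K, and I am quite confident you can go ahead as planned.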